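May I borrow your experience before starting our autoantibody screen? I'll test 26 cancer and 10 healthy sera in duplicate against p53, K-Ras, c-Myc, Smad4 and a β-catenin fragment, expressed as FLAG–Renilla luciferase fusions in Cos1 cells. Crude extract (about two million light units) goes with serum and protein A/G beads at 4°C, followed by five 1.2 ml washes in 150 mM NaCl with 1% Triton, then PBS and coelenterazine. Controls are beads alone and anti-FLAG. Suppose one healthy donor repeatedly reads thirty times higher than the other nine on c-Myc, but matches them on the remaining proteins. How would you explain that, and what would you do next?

Let's start with what makes the light: luciferase retained on beads that capture immunoglobulin. Suppose we called this a c-Myc autoantibody and were wrong. Beads alone would only have shown that the fusion doesn't stick without serum, and anti-FLAG that it can be precipitated. Neither tells us what this donor's antibodies bind.

Could they bind Renilla or FLAG, or could the serum simply be sticky? We would then expect the other four fusions to rise too, since they share those parts and the same handling. They don't, so we can set that aside.

The less visible step is the crude extract. Our c-Myc fusion may carry Max, other Cos1 proteins or DNA, and washes in 150 mM salt with Triton needn't break those associations. An antibody against a passenger could therefore bring down luciferase. To give thirtyfold, it would have to recover a good deal of c-Myc while sparing everything else. Normal readings for p53, which also binds DNA, argue against anti-DNA antibodies. An antibody to a c-Myc partner remains possible, but nothing here favours it over direct binding to the overexpressed protein.

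So our likeliest explanation is that this donor really has antibodies recognising c-Myc. Healthy people can carry autoantibodies, including cross-reactive ones, and this is no diagnosis of hidden cancer. Next we would titrate a fresh aliquot and preincubate it with purified c-Myc lacking FLAG and luciferase, using an unrelated protein for comparison. Selective competition, backed by a blot against purified c-Myc or mapping with fragments, would confirm direct binding, although a negative blot could miss a conformational epitope. We can run the screen as planned, keeping this donor among the healthy controls and showing the individual values, since that one result would greatly inflate a cutoff based on the mean and standard deviation.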